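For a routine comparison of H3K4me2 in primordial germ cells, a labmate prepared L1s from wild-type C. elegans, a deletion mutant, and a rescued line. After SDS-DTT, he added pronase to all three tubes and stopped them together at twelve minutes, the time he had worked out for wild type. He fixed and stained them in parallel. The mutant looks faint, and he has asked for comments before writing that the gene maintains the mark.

The shared stopping time is the weak point of this experiment. For unknown reasons, strains with apparently normal cuticles can take as little as 7 minutes or as much as 15–30 to become permeable, and sometimes 30 will not do. His mutant may simply have admitted less antibody. The rescued line cannot settle this, because it may digest at its own rate.

He should look for faint somatic nuclei in the existing images, then repeat with matched pellets and a separate stopping decision for each tube. That means inspecting a 1–2 µL drop every few minutes until broken worms and dustlike cells start to become more common. That tube immediately gets 900 µL of L-15 with fetal bovine serum, followed by two washes and fixation, and its time goes in the notebook.

His claim gains support if mutant germ nuclei remain faint beside well-stained somatic neighbors. If the mutant is unbroken after half an hour and does not stain, the preparation has failed, and an independently built deletion strain is worth trying.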